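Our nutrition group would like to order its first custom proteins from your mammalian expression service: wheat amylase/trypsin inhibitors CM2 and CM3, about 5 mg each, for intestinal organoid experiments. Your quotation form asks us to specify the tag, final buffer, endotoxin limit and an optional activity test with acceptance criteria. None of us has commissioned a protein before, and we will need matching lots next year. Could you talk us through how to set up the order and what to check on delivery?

I'd order each protein secreted, with a small C-terminal His tag, in sterile, preservative-free PBS at about 1 mg/mL, frozen in single-use aliquots. Specify at least 95% purity and endotoxin below 0.1 EU/µg, ideally 0.01 for inflammatory readouts, since endotoxin mimics the TLR4 activity reported for these proteins.

Request activity testing for information only at first. Recombinant CM subunits may inhibit neither amylase nor trypsin, so those tests could reject a usable lot. Ask for an α-glucosidase dose response instead, since CM3 from human cells can inhibit that enzyme. This needs confirming on your lot, may not extend to CM2 and doesn't measure immune activity. Add a mock purification as your negative control.

On delivery, check the certificate for identity by mass spectrometry, glycosylation, concentration, reduced and non-reduced gels, SEC and measured endotoxin. Store at −80 °C and run a pilot dose response in your organoids.

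For next year, one larger batch now gives the best match. Otherwise, have us fix the construct and process, and keep 0.5 mg for comparison.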